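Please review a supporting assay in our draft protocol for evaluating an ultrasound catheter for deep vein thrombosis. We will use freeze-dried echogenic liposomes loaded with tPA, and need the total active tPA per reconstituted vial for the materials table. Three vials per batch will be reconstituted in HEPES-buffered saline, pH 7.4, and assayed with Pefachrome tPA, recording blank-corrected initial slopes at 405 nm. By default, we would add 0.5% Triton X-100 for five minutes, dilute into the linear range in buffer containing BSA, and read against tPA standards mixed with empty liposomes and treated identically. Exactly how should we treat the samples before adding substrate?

We want total active tPA, so the substrate has to reach enzyme that is free, bound to lipid or enclosed in vesicles. Intact liposomes could hide the enclosed fraction, which gives us good reason to add detergent. At 0.5%, Triton X-100 is about 8 mM, roughly thirty times its critical micelle concentration. Saturated, cholesterol-containing membranes can resist complete solubilisation, but we only need them leaky enough to admit a small peptide substrate, which is a much easier requirement.

Triton can also change the apparent activity of tPA, for instance by dispersing aggregates or keeping it off the plastic, and mixed micelles could take up some substrate. That would matter if we read against tPA in plain buffer. Our standards, however, contain empty liposomes and see the same detergent for the same time, so these effects enter the calibration too. The same holds for BSA, which limits adsorption after dilution but also binds detergent and small aromatic molecules.

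Next we have the optics. These liposomes carry gas, and both bubbles and lipid scatter at 405 nm. Detergent and dilution remove much of that scattering, and a steady remainder cannot affect a slope. Any slow clearing should be largely shared by the lipid-matched standards. Sugars from freeze-drying and any arginine from the tPA stock are diluted before the read, while activity lost during drying is a real loss that we want our number to reflect.

Finally, cleavage of Pefachrome reports amidolytic activity rather than fibrin-dependent clot lysis, but that is a suitable measure of vial content for a materials table.

None of this leaves an appreciable risk of bias, so we keep the default. We treat the reconstituted samples with 0.5% Triton X-100 for five minutes, dilute into the linear range in BSA buffer, then add substrate and read against the identically treated standards.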